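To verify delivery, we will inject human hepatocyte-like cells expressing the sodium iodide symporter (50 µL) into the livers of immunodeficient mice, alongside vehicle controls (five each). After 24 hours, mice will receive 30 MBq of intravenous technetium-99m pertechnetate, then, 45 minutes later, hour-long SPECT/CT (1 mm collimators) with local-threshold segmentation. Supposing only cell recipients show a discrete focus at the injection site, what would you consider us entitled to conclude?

SPECT detects technetium wherever it accumulates. Concentrating pertechnetate through the symporter requires intact membranes and a maintained sodium gradient, so dead cells or debris should not produce a strong focus.

The thyroid, salivary glands and stomach also concentrate the tracer, and the stomach lies close enough to spill signal into adjacent liver. To mimic a graft, however, gastric activity would have to appear at the injection site only in cell recipients. Vehicle controls have the same endogenous uptake, normal liver uptake is low, and roughly millimetre resolution with CT should separate the two sites. Masking could hide a weak graft, but here a focus is visible.

Needle injury could retain some blood-borne tracer, and local thresholding could outline background variation. Both also apply to controls, and neither should give strong focal uptake. Without functioning cells, both groups would show endogenous uptake and no discrete liver focus.

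The result therefore supports successful delivery, with viable cells expressing functional symporter at the liver injection site about 24 hours later. It does not establish the surviving fraction, lasting engraftment or hepatic function, nor exclude small numbers of cells elsewhere.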